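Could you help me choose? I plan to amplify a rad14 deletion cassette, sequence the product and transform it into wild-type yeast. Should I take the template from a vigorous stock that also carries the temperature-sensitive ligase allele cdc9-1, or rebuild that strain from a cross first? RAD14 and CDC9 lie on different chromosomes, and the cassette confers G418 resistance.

You might fear carrying the ligase allele along, but a short product from another chromosome cannot include it.

What catches my eye is vigour in a stock that ought to struggle. Cells multiplying under a handicap tend to be replaced by any that escape it, much as gene-edited cells probably lose ground to neighbours that took up less toxic delivery reagent. A ligase mutant can regain its unstable protein, probably through a suppressor, and make an accompanying deletion look like a rescue.

That may have happened in your stock, but it misleads only if you draw conclusions from the strain's growth. You are taking one piece of DNA and reading its sequence, and a suppressor elsewhere stays behind.

Use the existing stock. Amplify the cassette with its flanks, sequence it, select transformants on G418, and confirm both junctions by PCR as usual.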